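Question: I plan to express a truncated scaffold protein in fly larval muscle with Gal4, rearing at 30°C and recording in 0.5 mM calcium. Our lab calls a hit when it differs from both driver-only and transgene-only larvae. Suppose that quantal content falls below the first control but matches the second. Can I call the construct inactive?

Best answer: Your rule treats two controls as interchangeable, although only one has the expression machinery running. Such machinery can shift a measurement whatever it delivers. In fly clock cells, even unrelated proteins can move activity between day and night, possibly through the burden of making them.

Here the driver could shift your baseline one way while the construct pulls it back, so you would discard a real effect.

Muscle Gal4 alone at 30°C can shrink miniature potentials by 35–40% and raise quantal content by about half, which keeps evoked potentials nearly normal. Nobody knows why the miniatures shrink. Losing that compensation can leave quantal content looking wild-type.

Test your construct against driver-only larvae, and check transgene-only larvae against wild type for leak. If miniatures stay small and evoked potentials fall, consider both lost compensation and reduced baseline release. Then repeat at 25°C with expression verified, because heat plus receptor impairment can make compensation fail without any specific homeostatic defect.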